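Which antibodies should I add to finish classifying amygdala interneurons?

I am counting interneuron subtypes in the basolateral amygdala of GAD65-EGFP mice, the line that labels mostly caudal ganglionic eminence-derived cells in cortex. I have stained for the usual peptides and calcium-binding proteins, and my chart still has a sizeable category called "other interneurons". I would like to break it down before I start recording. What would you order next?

Order an antibody against CaMKII, because many of those cells may be excitatory. In this nucleus, approximately a third of the line's green cells appear to be principal neurons, whatever it does in cortex. Adding more interneuron antibodies would just leave them in your "other" category.

Run CaMKII alongside your panel in several animals, and divide the green cells that stain for it by all the green cells you assess. Call that p. The expected value is tentative and specific to this line and region, so ideally confirm yours with Slc17a7 and Gad1 in situ hybridization. Label cells negative for everything as unresolved, since staining can fail.

For recordings, allow at least N/(1 − p) cells to get N interneurons, or initially 1.5N. Fill them all. Spiny, pyramidal-like, CaMKII-positive cells are principal neurons, while sparsely spiny cells with VGAT-positive boutons are interneurons. Size and spike width will mislead you over CCK basket cells.

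Present the groups separately, question any excitatory fraction near zero, and see whether including unresolved cells alters your conclusions.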